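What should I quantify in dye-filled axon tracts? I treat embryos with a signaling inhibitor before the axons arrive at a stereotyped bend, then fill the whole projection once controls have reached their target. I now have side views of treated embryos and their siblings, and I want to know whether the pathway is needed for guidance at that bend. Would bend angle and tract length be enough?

Axons that lose guidance often stop at the bend while their neighbors carry on to the target. Those neighbors set the angle and length, so both can look normal in a badly affected embryo.

Score how much tract gets through. On blinded images, locate the bend by anatomical landmarks and measure the width there, perpendicular to the tract (W1). Measure the greatest width beyond it (W2). Compare W2/W1 with siblings, including every well-filled embryo, even those with innervated targets. A lower ratio suggests stalling. Confirm that axons end at the bend, since spreading there also lowers it.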